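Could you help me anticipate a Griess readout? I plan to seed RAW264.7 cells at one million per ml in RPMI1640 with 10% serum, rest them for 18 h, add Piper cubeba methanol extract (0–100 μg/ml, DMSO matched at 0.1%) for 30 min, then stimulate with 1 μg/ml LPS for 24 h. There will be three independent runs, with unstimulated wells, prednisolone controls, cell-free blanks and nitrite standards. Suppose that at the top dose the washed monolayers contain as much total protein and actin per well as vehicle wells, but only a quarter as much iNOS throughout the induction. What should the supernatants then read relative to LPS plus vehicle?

The Griess reaction measures nitrite, a stable oxidation product of nitric oxide that accumulates in the medium. Resting RAW264.7 cells make very little. LPS induces iNOS over several hours, and once assembled, the enzyme runs more or less continuously without needing a calcium signal. RPMI supplies about 1 mM arginine, well above the tens of micromolar nitrite usually produced, so the 24 h reading roughly tracks the amount of active iNOS per well, summed over the induction.

With a plant extract at 100 μg/ml, it is natural to ask whether a lower reading would just mean fewer living cells. For that to explain a fourfold drop, most of the macrophages would have to be lost. Dead cells largely detach or leak their contents and are removed by washing, so such a loss would show clearly in total protein and actin per well. Both are unchanged in your scenario, which means you have a comparable mass of cells containing much less iNOS. The reduction also holds throughout the induction, so there is no early period of normal production to fill the medium with nitrite.

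The top-dose supernatants should therefore show roughly a quarter of the LPS-induced nitrite seen with vehicle, or about 75% inhibition. Subtract the matching cell-free blanks, convert to concentration using standards made in medium, and calculate (extract plus LPS minus unstimulated) divided by (vehicle plus LPS minus unstimulated) for each run. As an illustration, if unstimulated wells read 2 μM and LPS plus vehicle reads 42 μM, expect about 12 μM at the top dose. Blot quantification is approximate, so the match need not be exact, but those wells should be distinctly paler pink than the vehicle wells while remaining above the unstimulated baseline.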